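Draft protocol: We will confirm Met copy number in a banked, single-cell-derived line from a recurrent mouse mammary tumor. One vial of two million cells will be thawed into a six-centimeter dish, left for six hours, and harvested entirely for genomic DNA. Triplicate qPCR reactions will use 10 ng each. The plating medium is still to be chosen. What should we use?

Comments: These cells will be examined away from their natural signals, which can hide any behavior that depends on context. A solvent overlay, for instance, seems harmless to cyanobacteria on nitrate but can, for unknown reasons, inhibit them on urea. Met-amplified cells deprived of the ligand HGF can stall, look drug-insensitive or perhaps be overgrown. Laboratories differ in seeing this, so it needs checking when growth is the question.

To distort an answer, however, that dependence needs a signaling or growth readout, or time for selection. These cells may well pause, but six hours cannot let another population take over, and resting cells retain their DNA. Ordinary medium will do.

1. Plate in DMEM with 10% serum, without added HGF.
2. Collect all cells at six hours and extract DNA.
3. Normalize Met to a reference gene and to normal mouse tissue.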